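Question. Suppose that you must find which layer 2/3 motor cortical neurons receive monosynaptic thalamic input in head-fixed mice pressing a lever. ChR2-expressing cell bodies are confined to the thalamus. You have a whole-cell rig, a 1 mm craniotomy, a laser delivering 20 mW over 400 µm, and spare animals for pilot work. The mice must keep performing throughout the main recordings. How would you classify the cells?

Model answer. Stray opsin in local neurons is the usual fear, but expressing cell bodies here lie only in the thalamus.

The harder matter is that the standard test of directness comes from another preparation. A borrowed method brings assumptions about how drugs penetrate and what they suppress, and either can fail silently. In slices, micromolar tetrodotoxin (TTX) stops evoked release and 4-aminopyridine (4-AP) restores the direct component. On an intact brain, that dose might leave deep relay neurons spiking and inflate the connected fraction. Nor can the need for 4-AP, a convulsant, be taken for granted.

In fact, under light this strong in vivo, direct excitatory postsynaptic potentials (EPSPs) persist in TTX alone while indirect ones disappear. This has to be known from experiment, since the reason for the difference is not established.

Because TTX silences the cortex under study, use it in pilot animals to calibrate a drug-free test. In about 15 cells, measure EPSP onset with 2 ms, 20 mW pulses. Apply 1 mM TTX topically, without 4-AP, wait until injected current evokes no spikes, and repeat. Choose the pre-drug latency that best separates persisting from vanishing responses, expecting about 5 ms. If the groups overlap substantially, TTX will still be needed once each behavioural recording ends. Otherwise, classify cells during lever pressing by latency alone, under the same illumination.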